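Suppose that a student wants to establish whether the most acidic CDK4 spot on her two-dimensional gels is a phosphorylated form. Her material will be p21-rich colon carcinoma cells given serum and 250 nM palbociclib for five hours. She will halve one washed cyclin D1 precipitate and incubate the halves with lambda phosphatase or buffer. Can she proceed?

Capturing an enzyme through a partner after drug treatment invites caution, because the drug may change which complexes are recovered. Palbociclib apparently leaves active CDK4 free of p21, so T172 phosphorylation persists in cyclin D1 precipitates while falling in p21 precipitates. This misleads anyone who uses the cyclin sample to judge inhibition.

The shift may well occur here, but she is identifying a spot, and both halves contain the same complexes. She can proceed unchanged, incubating them equally and running the gels together. If phosphatase moves the acidic spot to a more basic position and buffer does not, it is a phosphorylated form.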